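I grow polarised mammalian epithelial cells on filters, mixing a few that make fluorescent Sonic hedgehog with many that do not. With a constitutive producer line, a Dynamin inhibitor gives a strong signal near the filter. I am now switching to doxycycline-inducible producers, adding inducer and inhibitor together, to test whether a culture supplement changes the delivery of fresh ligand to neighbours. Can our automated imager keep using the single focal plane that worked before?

Establish the plane afresh using the induced cultures. Your constitutive cultures contained ligand before inhibition, so their brightest level may mark old protein or a higher dose. In fly wing discs, longstanding Hedgehog expression produces basal buildup under a block, while Hedgehog induced with the block forms apically biased puncta instead. Whether your cells behave likewise is uncertain. Compare both producer lines, with and without inhibitor, in stacks at 0.5 µm spacing from the filter to above the apical surface. Set background from uninduced wells, then choose imaging depths from the induced cultures' XZ views.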